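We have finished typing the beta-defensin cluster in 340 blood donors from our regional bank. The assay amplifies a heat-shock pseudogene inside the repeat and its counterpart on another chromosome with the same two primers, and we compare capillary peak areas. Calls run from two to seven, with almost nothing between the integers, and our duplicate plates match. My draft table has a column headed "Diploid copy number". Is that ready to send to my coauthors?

Each target peak is built from the repeat copies that bind both primers, and each of those contributes about the same amount of product. A copy with a blocking variant contributes nothing. The peak then drops by one whole step, so the donor lands neatly on the next integer down on both plates. Pseudogenes are particularly prone to such variants, which means your empty gaps cannot establish accuracy.

Change the heading to "Copies detected by single-locus paralog ratio test" and keep the observed integers. Add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." Your coauthors should read a three as probably three, possibly four.

To justify the original heading, run multiplex ligation-dependent probe amplification across the repeat's functional genes, including donors with perfect calls. Tabulate your call minus the new count. If a subset sits at minus one, amplify those samples from outside your primer sites, clone, sequence and test whether variant clones fail in your assay. I cannot predict how many donors are affected, because that depends on the primers and population. Wherever the independent markers agree, you can report copy number with confidence.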